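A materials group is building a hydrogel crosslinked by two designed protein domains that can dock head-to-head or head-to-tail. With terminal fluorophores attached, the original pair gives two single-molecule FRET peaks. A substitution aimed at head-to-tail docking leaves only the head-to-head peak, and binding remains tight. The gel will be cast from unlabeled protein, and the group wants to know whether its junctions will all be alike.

1. The usual reading equates one peak with one orientation, but ignores the dyes. Why does that matter?

Even a terminal dye can destabilize one orientation, making a weak substitution look complete while the original pair retains both peaks.

2. What might the gel contain?

Head-to-tail junctions could range from almost absent to nearly their original dye-free share, possibly a majority.

3. How should the group find out?

They should measure the mutant itself, labeled and unlabeled, by an independent readout, such as pulling if the orientations differ mechanically, and use the unlabeled fraction.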